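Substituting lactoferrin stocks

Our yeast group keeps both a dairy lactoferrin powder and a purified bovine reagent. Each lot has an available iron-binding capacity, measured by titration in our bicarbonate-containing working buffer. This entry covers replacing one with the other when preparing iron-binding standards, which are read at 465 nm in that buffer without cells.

Substitute by matching available iron-binding capacity.

1. Divide the required micromoles of binding sites by the lot's measured micromoles per milligram, and weigh out that mass. Such matching misleads when predicting yeast inhibition, where fragment-rich material can far outperform intact protein. These standards contain no cells and report binding itself, so fragment profiling is unnecessary.
2. Dissolve the material in the working buffer, because binding depends on pH and bicarbonate.
3. Read absorbance before and after adding iron, as usual, so that iron already bound is not counted.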